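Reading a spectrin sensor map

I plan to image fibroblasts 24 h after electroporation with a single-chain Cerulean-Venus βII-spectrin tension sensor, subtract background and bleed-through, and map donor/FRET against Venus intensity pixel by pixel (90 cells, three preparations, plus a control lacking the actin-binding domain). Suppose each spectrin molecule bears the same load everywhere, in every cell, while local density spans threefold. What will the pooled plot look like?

Let's follow one sensor molecule through its day. It is translated in a cell recovering from electroporation, its fluorophores mature, and it pairs with α-spectrin and joins the cortex. By 24 hours the cell has resealed and spread, and most sensors have had time to mature. If we keep the dish warm and the illumination gentle, our molecule is still carrying its load when we image it.

Does it matter whether it lives in a bright cell or a dim one? Each chain brings one donor and one acceptor, so tripling the number of molecules triples both the donor and FRET signals, and the factor cancels. Directly excited Venus simply reports abundance. Overexpression could change how load is shared in a real cell, but we have stipulated equal load, so transfection efficiency moves points only sideways.

Could our molecule pass energy to a neighbour instead? That would lower donor/FRET in dense regions, but it needs another Venus within about 10 nm. Even at roughly a thousand sensors per square micrometre, typical spacing is around 30 nm, and unlabelled endogenous spectrin occupies some of the sites. Any transfer within a tetramer is largely a fixed offset. A substantial slope would require much tighter packing than we expect.

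Finally, in a dim pixel our molecule competes with background. A residual offset could bend the ratio there, but over just a threefold range it would have to be a sizeable fraction of the signal. After proper subtraction, we mostly expect extra scatter.

So the pooled plot should be an essentially horizontal band, spanning threefold in Venus intensity and somewhat wider at the dim end. With identical imaging settings, the three preparations should overlap. The control lacking the actin-binding domain should also be flat, at a lower donor/FRET value if the intact sensor bears detectable tension.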